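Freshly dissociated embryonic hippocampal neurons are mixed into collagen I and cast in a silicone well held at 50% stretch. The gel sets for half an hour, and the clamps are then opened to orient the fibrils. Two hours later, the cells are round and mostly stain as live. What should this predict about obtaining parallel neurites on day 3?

Start from what the recoiling well compresses. In liquid, short fibrils can rotate and guide further assembly. Once connected, they buckle and probably pass damaging stress to cells. Identical strains therefore have different effects, making timing more important than magnitude.

This gel had set, so expect most neurons, even rounded ones, to die by day 3. Early staining misses that delayed death, whose mechanism remains unproven.

It follows that you should recast, unclamp as fibrils first appear (about five minutes at room temperature), and then finish gelation at 37 °C. Compare day 3 survival with unstretched gels.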